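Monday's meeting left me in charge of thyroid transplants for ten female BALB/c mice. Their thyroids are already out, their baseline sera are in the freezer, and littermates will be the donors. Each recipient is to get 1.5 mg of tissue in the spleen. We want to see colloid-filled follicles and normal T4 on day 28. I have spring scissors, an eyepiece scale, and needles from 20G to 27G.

My instinct is to snip finely so the centers won't suffocate, but that is the riskier choice. Splenic grafts regain circulation in around two days. Pieces of 0.5–0.7 mm survive that wait, while 0.2 mm bits tend to disappear, perhaps because too few follicles remain unharmed.

I'll measure out 0.7 mm pieces, going no bigger because of bleeding, and take the 20G. Its 0.6 mm opening is fine because thyroid is pliable. Since the evidence is slim and labs disagree, I'll examine day-28 sections from a few mice before grafting the rest.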